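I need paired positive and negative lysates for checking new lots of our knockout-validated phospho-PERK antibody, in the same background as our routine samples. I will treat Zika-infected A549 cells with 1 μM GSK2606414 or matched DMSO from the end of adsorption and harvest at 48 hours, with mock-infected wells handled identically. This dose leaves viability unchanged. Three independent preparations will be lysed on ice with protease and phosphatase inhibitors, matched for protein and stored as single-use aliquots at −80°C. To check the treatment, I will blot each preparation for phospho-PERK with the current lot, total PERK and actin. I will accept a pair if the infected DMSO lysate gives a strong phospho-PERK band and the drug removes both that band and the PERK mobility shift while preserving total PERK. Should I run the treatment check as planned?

These lysates have a narrow job. One must contain phosphorylated PERK, and the other must contain the same protein without the phosphorylation, in the background we routinely blot. Knockout validation tells me that the antibody's signal depends on PERK, while this pair will tell me whether a new lot still distinguishes its two states.

The inhibitor is present for almost the whole infection, so it could alter Zika replication, and at 1 μM it can also inhibit other kinases. Some of the signal might therefore disappear because the cells carry less virus and suffer less stress. That would matter if I were making a claim about PERK's role in infection. But a lysate containing unphosphorylated PERK is a good negative whichever route produced it, so measuring viral load would not change which pairs I keep.

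Could the band vanish for a reason that does spoil the reagent? Cell death or loss of PERK protein would give a blank lane even with a lot that had no preference for the phosphorylated form. However, viability is unchanged at this dose, I require total PERK to be preserved, and actin will expose poor loading. Losing the mobility shift also gives me evidence that does not depend on the phospho-antibody. Cold lysis with inhibitors and single-use aliquots at −80°C leave little opportunity for the positive to lose its phosphate.

I am least sure that infection will give a strong band at 48 hours, since that depends on how many cells are infected and how stressed they are. Yet a weak positive would be plain on the blot and would fail my criteria, so it cannot slip into use. The mock wells will show how much signal infection adds, and three preparations will show whether it recurs.

Each failure that matters is either unlikely or visible in the measurements already planned, and I am confident that a passing pair will do its job. I will run the treatment check as written.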